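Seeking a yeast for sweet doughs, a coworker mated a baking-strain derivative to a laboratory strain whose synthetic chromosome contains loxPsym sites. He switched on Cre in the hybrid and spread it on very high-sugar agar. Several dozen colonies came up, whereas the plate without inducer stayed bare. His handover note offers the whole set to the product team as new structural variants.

The note claims more than the plates show. A bare control establishes dependence on treatment, but treated cells that never recombined may also grow. How often this happens in hybrids is uncertain, and they could outnumber true variants.

Before handover, he should assay a random sample by PCR around loxPsym sites and sequence several apparently unchanged clones. With altered proportions p and q respectively, the variant fraction is p + (1 − p)q. Future screens should demand both sugar tolerance and a selectable marker heritably activated by Cre on the same plate, followed by the same genotyping.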